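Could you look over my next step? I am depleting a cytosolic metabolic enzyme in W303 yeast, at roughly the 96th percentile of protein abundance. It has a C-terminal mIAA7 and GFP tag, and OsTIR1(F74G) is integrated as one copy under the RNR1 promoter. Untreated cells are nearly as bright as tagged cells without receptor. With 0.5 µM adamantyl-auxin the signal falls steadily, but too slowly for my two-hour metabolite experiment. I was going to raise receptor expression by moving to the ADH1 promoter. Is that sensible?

Yes, go ahead and raise it. Extra receptor becomes a liability when expression is already very high, as with TDH3, where it can increase basal degradation and leave more target after treatment. Your receptor is driven by RNR1, a weak promoter, so there is no such excess. With an enzyme this abundant, a shortage of receptor is a reasonable reading of the slow decline.

Integrate the ADH1 version and test it beside your current strain at the same auxin dose, reading at 0, 15, 30, 60, 90 and 120 minutes. After subtracting the signal of untagged cells, express each reading as a fraction of its own starting value. Compare the starting values with your receptor-free strain to make sure that basal loss remains acceptable.

Add a later sample too, because proteins in the top 5% can need two hours or longer even with sufficient receptor. If you are close to the depletion you need, raising adamantyl-auxin to as much as 5 µM may give a small further improvement.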